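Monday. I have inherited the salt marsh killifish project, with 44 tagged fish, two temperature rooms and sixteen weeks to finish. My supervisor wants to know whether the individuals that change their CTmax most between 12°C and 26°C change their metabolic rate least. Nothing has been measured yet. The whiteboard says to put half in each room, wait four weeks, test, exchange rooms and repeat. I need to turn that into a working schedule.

Warm history can outlast a month in the cold, whereas cold history seems to leave no mark on warm measurements. I should expect my warm starters to have cold CTmax values roughly a degree too high and cold metabolic rates too low. They would look less plastic in tolerance and more plastic in metabolism. That is exactly the relationship I am meant to test, and equal group sizes would not remove it.

Since individuals are the point, I want everyone cold first, followed by about four weeks warm. I will reserve constant-temperature controls to see what time and retesting do.

If my supervisor insists on both orders, my spare weeks belong to the fish moving into the cold. I would start with six to eight and look for a plateau in similarly treated spares, never reusing one. Respirometry goes before CTmax either way. I would minimize warm trials ahead of cold readings and excuse some warm starters from theirs, to tell hardening from slow acclimation.

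For that version, my model is `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, with metabolism logged and tank included if replicated. Adding period would just repeat the interaction, and I lack the replicates for individual slopes. I need an order contrast with a confidence interval at each temperature. A cold-only gap sends me to first-period data for the mean response.

My scores will be warm minus cold CTmax and log2(warm/cold) mass-corrected metabolism. I will correlate them within each order and see whether both agree.

I must also check the spreads and fit separate variances if they differ. Independent readings already yield R² = Var(cold)/[Var(cold) + Var(warm)] between change and cold value, so I cannot call that a trade-off.

All this rests on one species, with time effects unresolved and the fixes untested. My controls and spares are how I will check it.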